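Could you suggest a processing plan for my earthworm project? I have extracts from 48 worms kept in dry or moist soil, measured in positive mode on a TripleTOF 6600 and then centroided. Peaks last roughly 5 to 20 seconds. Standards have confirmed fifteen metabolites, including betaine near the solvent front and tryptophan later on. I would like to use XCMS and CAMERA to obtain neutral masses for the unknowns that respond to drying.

The natural first move is to run the defaults and look for fifteen protonated ions. That check can pass even when most adducts and fragments are gone. The default prefilter demands three scans reaching 100, which weak TripleTOF ions often miss, and CAMERA cannot calculate a mass from a solitary ion.

1. List the co-eluting adducts and fragments of your fifteen metabolites from raw spectra. Include betaine, since early eluters are especially vulnerable.
2. Switch the prefilter off, which matters most: `CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01, noise = 0)`. Allow for slower runs and perhaps two to three times as many features.
3. Tighten the prefilter and `snthresh` only while your listed ions survive.
4. After `groupFWHM`, annotate with and without `groupCorr`, lowering its cutoff if real partners separate.
5. Count correct neutral masses, and keep unassigned features as tentative [M+H]+.

Support for this approach is narrow and says nothing about quantitative precision, so run your worm files with the default too and compare.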